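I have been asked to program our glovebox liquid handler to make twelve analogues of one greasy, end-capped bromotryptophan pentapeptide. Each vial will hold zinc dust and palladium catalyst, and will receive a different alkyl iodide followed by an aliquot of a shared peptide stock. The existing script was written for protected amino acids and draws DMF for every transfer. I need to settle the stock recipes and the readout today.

The shared stock decides all twelve outcomes. A peptide this greasy may form a suspension in DMF, giving uneven aliquots as well as sluggish Negishi couplings that lose bromine. I could easily blame the iodides for that.

I will make the stock in dry, degassed 3:2 DMF/DMSO and inspect it at dispensing concentration. Neat DMSO would be a convenient stock solvent, but the coupling does better when DMF predominates, possibly because DMSO binds the metals. I must therefore count every transfer when calculating the final ratio. A 500 µL reaction should contain 300 µL of DMF and 200 µL of DMSO.

Each vial gets 4.4 equivalents of activated zinc, 10 mol% Pd(amphos)2Cl2 and four equivalents of iodide, with vigorous stirring under argon at 40 °C for 24–48 hours.

The LC-MS report will list product, bromide and debrominated peptide separately, since conversion alone would reward bromine loss. Support for these mixtures is narrow, so I will pilot one iodide at both 3:2 and 3:1 before filling the rack.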